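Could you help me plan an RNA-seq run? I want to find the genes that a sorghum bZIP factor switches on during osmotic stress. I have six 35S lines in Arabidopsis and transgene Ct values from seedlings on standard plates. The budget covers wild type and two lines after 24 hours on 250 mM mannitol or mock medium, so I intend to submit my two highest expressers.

Choose those two by their expression on mannitol. A 35S transcript that is abundant on standard plates can dwindle during stress, leaving real targets looking unresponsive.

Before sequencing, give all six lines and wild type both 24-hour treatments, with three independent pools apiece. Run qPCR and subtract the mean Ct of treatment-stable references from the transgene Ct. Submit the lines with the lowest ΔCt on mannitol, noting any decline from mock. Such losses are of unknown frequency, but if every line shows one, investigate the construct before spending your budget.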